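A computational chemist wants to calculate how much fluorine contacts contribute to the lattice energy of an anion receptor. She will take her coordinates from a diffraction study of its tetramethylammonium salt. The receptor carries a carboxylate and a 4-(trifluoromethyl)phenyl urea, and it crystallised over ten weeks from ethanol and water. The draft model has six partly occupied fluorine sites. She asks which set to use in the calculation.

Diffraction records electron density, and the element labels are supplied by whoever builds the model. Those labels normally come from the synthesis. Yet weeks in wet ethanol can turn the CF₃ of such a salt into COOH, leaving no fluorine contacts to calculate.

CF₃ has 6 + 3 × 9 = 33 electrons, whereas COOH has 6 + 2 × 8 + 1 = 23. Split sites and large ellipsoids spread the ten surplus electrons thinly, while restraints impose the expected shape. A tolerable fit therefore proves little.

It follows that she should remove all six sites, refine, and let the difference map show the shape. A trigonal carboxyl carbon gives two coplanar peaks about 123° apart. A tetrahedral CF₃ gives three about 106° apart, or a ring if it rotates.

The masses give an independent test, since 68.9952 − 44.9977 ≈ 23.998 Da. She should seek that loss in the liquor and washed crystals by high-resolution negative electrospray. The conversion is sparsely documented, so these checks must determine which molecule enters the calculation.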